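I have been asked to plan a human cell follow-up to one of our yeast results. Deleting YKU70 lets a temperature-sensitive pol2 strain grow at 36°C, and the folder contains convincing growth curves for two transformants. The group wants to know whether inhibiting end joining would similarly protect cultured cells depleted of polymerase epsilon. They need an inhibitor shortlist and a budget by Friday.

The whole plan assumes that these yeast grow despite having too little polymerase, and I see no measurement of the polymerase. If this allele makes an unstable protein, anything that stabilizes it could produce these curves. A sick replication mutant can supply its own suppressors and then be overtaken by them. Having two transformants does not reassure me much, since that could happen in both.

So the first expense is a western. I will grow wild type, the pol2 parent, and the very stocks behind those curves at 25°C, then hold them at 36°C until the parent's Pol2 is depleted. After normalizing to a loading control, I will compare each transformant with the parent. If Pol2 is back, I can report only that rescue accompanies restored protein, and these strains give us no reason to expect protection in depleted human cells.

I also dislike resting an end-joining argument on Ku, which has a major telomere role. I will delete DNL4 in the parent. If that does nothing, end joining is probably the wrong target.

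Meanwhile, I will dissect new tetrads to see the double mutants before they have had long to adapt. If only an occasional one grows when warm, it goes on the blot as a suspect. A Pol2 degron would test the idea independently of this allele.

I must not announce a suppressor just because a band returns. Losing Ku might somehow raise Pol2 levels. I need a backcross, a YKU70 add-back, and the sequence of the pol2 allele. Nor would a faint band rule out a bypass or a more active enzyme. If the parent's protein never disappears, I will have to rely on these genetic results.

Friday's budget will make the inhibitors conditional on low Pol2, agreement from DNL4, and a rescue that follows the deletion and vanishes with the add-back.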